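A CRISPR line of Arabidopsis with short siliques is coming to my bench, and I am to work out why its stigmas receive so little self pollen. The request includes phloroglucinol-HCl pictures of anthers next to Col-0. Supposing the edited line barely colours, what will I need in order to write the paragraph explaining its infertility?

Most people would start by placing the pale anther beside the red one and writing that an unlignified endothecium prevents dehiscence. But neither picture tests that claim. The cand1-3 mutant has almost unstained anthers that keep roughly normal lignin fluorescence and open as usual, and it is short of pollen because most grains die inside. The dye mainly sees coniferaldehyde residues, so a change in lignin composition is the likely reason for that mismatch. Whether my line is similar is something I have to check.

My effort goes first into two preparations, each with Col-0 and three or more biological replicates. One is a toluidine blue section series through stages 11, 12 and 13. I expect the control septum to be open at 12 and its stomium at 13. Fresh flowers can contain either stage, so only stage 13 counts for opening. Nor can I stop at 11, when grain numbers may still look fine.

The other is Alexander stain on undissected anthers. An open anther with green, flattened grains tells me the pollen aborts. A persistently closed one with purple grains tells me dehiscence fails. Closed with flattened grains means I have both problems.

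Next come DAPI and in vitro germination, because survivors may lack their three nuclei or never grow a tube. I will also clear anthers for confocal imaging of the endothecium, using 405 nm excitation, 420–530 nm collection and unchanged settings between genotypes. My eye could miss a moderate lignin loss, so any statement of amount or composition needs chemistry.

The short siliques call for crosses too. Col-0 pollen that sets seed on Col-0 pistils but fails on mutant ones would expose a female defect. Reciprocal crosses of heterozygotes with Col-0 would expose a gametophytic defect as significantly under half heterozygous offspring.

Complementation cannot replace any of this, since one gene could restore colour and fertility independently. I will book the microtome first and write the paragraph from opening and contents.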